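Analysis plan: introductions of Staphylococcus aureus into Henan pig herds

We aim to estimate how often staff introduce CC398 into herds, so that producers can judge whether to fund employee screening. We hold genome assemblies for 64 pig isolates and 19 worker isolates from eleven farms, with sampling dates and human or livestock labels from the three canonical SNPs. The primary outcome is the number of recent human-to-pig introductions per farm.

Chinese pigs carry a decades-old animal-adapted CC398 clade, including MRSA, that lies outside the classic livestock lineage and has "human" SNPs. Counting those labels as introductions would inflate our outcome.

We will first build a recombination-masked core-genome tree, adding international references and Chinese animal and patient genomes regardless of methicillin resistance. Supported members of the regional animal clade will be checked for missing immune evasion genes and local markers such as tet(L), without requiring tet(M). Only pig isolates nested within human-associated clades will count as candidate introductions. Uncertain placements will remain unresolved.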